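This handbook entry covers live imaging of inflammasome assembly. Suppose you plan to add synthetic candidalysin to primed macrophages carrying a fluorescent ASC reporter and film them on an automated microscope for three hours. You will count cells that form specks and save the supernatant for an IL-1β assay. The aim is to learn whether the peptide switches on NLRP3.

Most people would reach for water and a dose of 10 µM. That leaves microparticles and cuts cytotoxicity about tenfold. In primed THP-1 cells, the resulting IL-1β release depends on NLRP3, while release by 1 µM DMSO-prepared peptide does not. Those findings concern one supplier's peptide and secreted cytokine, so use these steps as a starting point for imaging.

1. Dissolve the powder in neat DMSO at 302 µL per mg, because this 1 mM stock dilutes without visible microparticles.
2. Inspect water and DMSO preparations at 10 µM and 200× beside vehicle, because results differ from lab to lab.
3. Use serum-free medium with 1% DMSO throughout, so that wells are comparable.
4. Pilot both preparations at 0.1, 1 and 10 µM, measuring LDH and IL-1β. Start filming near 1 µM, since more DMSO-prepared peptide can give less cytokine.
5. Pretreat matched wells with 2 µM MCC950 for an hour, including nigericin wells to prove that the inhibitor works.
6. Assign specks to NLRP3 activation by dissolved peptide only when MCC950 suppresses them in a particle-free preparation.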